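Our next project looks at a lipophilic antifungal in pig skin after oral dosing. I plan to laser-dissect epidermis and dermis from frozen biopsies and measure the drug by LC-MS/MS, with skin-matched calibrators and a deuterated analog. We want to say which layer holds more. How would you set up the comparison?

Separate the layers of neighboring biopsies and homogenize each as a reference. Standards added during extraction overlook earlier losses and trapped drug, and shortfalls needn't be equal. For SQ109 in irradiated tuberculous rabbit lung, laser-dissected lesions read around tenfold below homogenates, against 2.5-fold for uninvolved tissue. That may not carry over to your drug or to skin, so calculate homogenate divided by dissected concentration for each layer in a few pigs. If the two factors match, keep your raw ratio. Otherwise, multiply each layer by its own factor before comparing.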